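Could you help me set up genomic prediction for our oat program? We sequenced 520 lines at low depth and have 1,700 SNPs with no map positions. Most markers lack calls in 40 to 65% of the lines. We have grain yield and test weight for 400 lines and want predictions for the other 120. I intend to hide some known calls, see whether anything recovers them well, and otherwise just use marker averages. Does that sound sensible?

Let trait prediction decide. Median recovery R² can be near zero even when imputation improves predictions, and the advantage over averages tends to be largest with gaps as heavy as yours. Averages pull lines toward the population center, whereas faint imputed signals may add up across markers to useful relationship information.

1. Keep markers with up to about 70% missing. Combine all 520 lines, leaving out phenotypes.
2. Fill gaps with marker means. Going from the most complete marker to the least, fit a 100-tree random forest regression to its observed calls using the other markers, and update its gaps without rounding.
3. After each pass, calculate sum((new − old)²)/sum(new²). At its first increase, keep the previous matrix. Run ten passes at most.
4. Cross-validate GBLUP with this matrix and the mean-filled one on identical, repeated folds.
5. Choose the matrix whose predictions correlate better with held-out phenotypes, separately for yield and test weight. Check within subpopulations too, since structure can inflate pooled accuracy.

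The gain may be small or absent in your oats, and these folds will tell you.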